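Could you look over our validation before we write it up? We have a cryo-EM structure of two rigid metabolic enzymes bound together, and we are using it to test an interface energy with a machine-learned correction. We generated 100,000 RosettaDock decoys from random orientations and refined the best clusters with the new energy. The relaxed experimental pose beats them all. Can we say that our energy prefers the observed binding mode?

You cannot say so yet. Your experimental pose began inside its funnel, while rivals had to land within roughly 3–4 Å interface RMSD of theirs. Deeper false funnels may remain unvisited, and polishing existing clusters cannot exclude them.

Generate competitors by low-resolution, rigid-body replica-exchange Monte Carlo, using three temperatures spanning mostly bound to mostly unbound. Run four independent simulations. Drop the hottest level and interchain scores above +10, then refine everything else exactly like your reference. Claim provisional success only if the simulations converge and the native basin stays clearly lowest.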